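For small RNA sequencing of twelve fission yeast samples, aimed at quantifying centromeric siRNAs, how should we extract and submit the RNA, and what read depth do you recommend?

I'd submit total RNA extracted with hot acid phenol and request about 10 million single-end 50 bp reads per sample. Go to 20 million if you need to quantify residual siRNAs in mutants.

Harvest 25 mL of each culture at an OD600 near 0.5. Extract at 65 °C, clean up with chloroform, and precipitate with sodium acetate and three volumes of ethanol. Bead beating followed by a miRNA kit also works, but standard RNA columns lose siRNAs.

Send 1 to 2 µg at 100 ng/µL or more in nuclease-free water on dry ice, after checking integrity and the facility's requirements. Keep a backup aliquot.

Request a ligation-based small RNA library, ideally with randomized adapter ends to reduce bias, and select inserts of 18 to 30 nt. If siRNAs are scarce, gel purifying that range from about 20 µg of RNA first reduces background. Prepare all twelve together, ideally with triplicates and a dcr1∆ control.

Add synthetic 5′-phosphorylated spike-ins per microgram of total RNA before any size selection, because ordinary normalization can hide a global siRNA loss. In the analysis, retain multimapping reads, or you will discard most of the dg/dh signal. Wild type should show a peak at 22 to 23 nt with a strong 5′ U bias.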